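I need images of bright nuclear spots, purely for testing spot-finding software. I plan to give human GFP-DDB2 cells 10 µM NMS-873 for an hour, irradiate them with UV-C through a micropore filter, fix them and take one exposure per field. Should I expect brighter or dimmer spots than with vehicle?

Best answer: Bleaching is hardly a concern with single exposures. You are, though, halting turnover before a stimulus, which can leave a reusable label stuck on old substrates and scarce for new ones. That probably explains why pretreating with p97 inhibitors, as with proteasome inhibitors, can cut UV-induced ubiquitylation of DDB2. The evidence across labs is mixed, and anyone measuring that modification should check it against vehicle.

To mislead you, however, the effect would need you to read brightness as ubiquitylation. Your software only needs spots, and GFP reports how much DDB2 is present. Inhibiting p97 increases DDB2 accumulation at lesions even when the protein carries less ubiquitin.

Expect brighter spots, and go ahead with the pretreatment as planned.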